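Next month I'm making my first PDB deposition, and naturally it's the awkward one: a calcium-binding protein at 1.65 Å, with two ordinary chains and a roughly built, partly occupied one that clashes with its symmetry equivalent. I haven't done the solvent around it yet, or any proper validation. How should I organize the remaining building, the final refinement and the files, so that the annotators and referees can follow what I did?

Finish the two ordinary chains first, then the partial chain, and leave its solvent until last, because its weak density improves as everything else does. Keep one free set throughout, with numbered models and a line of notes for each run. Before investing in building, check for twinning and missed superlattice spots and test a lower space group, saving the results, since referees will ask.

Rebuild the awkward chain from a superposed copy of your best one, with reference or NCS restraints, isotropic B factors and a single group occupancy. If it overlaps itself across a twofold, that occupancy cannot exceed 0.5. Make sure refinement isn't pushing it away from its mate, as the two are never present together. Trim unsupported residues, and give its calcium ions no more than the chain's occupancy. Check the calcium sites against an anomalous map if there's signal, expecting oxygen distances of about 2.3 to 2.5 Å.

If the overlap confuses building and the occupancy is near 1/n, try a temporary n-fold supercell holding the chain at full occupancy, clear of its mate (unproven except at a third). Reindex, keep the translated ordinary chains identical, and extend the free flags to unmeasured reflections, so that REFMAC5 fills them in and separates the densities. That map flatters the model, so validate every round. Once the solvent is built, collapse to the true cell, restore partial occupancies, refine against the original data, and check Rfree and difference density.

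Add waters near that chain by hand with symmetry displayed, because many peaks will belong to the mate. Keep only those with clear density and sensible hydrogen bonds, at partial occupancy where they depend on one orientation. Finish in the true cell with riding hydrogens and optimized weights, then run MolProbity, CheckMyMetal and the wwPDB validation server, ideally two weeks early. Fix the real outliers, and expect the symmetry clashes to remain flagged. After any further edit, refine again so the statistics match.

Deposit the mmCIF from that final run, the reflections with free flags and map coefficients, and preferably the unmerged intensities. Have the full construct sequence, processing statistics, crystallization conditions and biological assembly ready.

In the refinement details, name the chain, symmetry operator, occupancy and restraints, and state that the overlapping copies are mutually exclusive. Repeat this to the annotator and in your methods. For referees, add an omit map showing both orientations and the R factors with and without the chain, and say which conclusions rest on the ordinary chains. Supply any supercell model and its map coefficients as supporting material.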